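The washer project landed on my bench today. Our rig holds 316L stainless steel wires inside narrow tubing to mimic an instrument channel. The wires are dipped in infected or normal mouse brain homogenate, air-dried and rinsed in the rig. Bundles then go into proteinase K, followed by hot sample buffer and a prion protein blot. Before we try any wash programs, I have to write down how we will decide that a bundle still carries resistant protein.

The enzyme will be acting on protein that is still stuck to steel. Under those conditions, resistant protein can give weaker bands at the starting 25–35 kDa. A rule demanding the familiar 6–8 kDa decrease could therefore pass dirty wires.

My rule will be that a bundle is positive when it keeps signal after digestion, shifted or otherwise, while identically handled normal bundles lose theirs.

I will run both kinds of wire with and without enzyme, starting at 25 µg/mL for 30 minutes at 37°C. Reducing buffer will go straight into each digest so that released fragments are kept. I will load equal wire equivalents and use a core antibody. Wires offer little surface, so I must pool enough to see both undigested samples clearly. If normal wires fail to clear, the enzyme needs titrating. Liquid controls must show clearance for normal brain and a shifted core for infected brain.

The unshifted pattern is known only from beads under narrow conditions, so these first runs must establish what our wires do.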